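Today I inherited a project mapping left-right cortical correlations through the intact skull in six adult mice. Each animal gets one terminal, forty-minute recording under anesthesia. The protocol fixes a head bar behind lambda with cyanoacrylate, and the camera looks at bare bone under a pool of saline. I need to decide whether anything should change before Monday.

First I check what the light passes through. Self-setting glue causes blind patches when it hardens over the field with bubbles inside. That is when UV-cured NOA61 under glass is worth trying, since flaws can be removed before curing, although reports vary and I would pilot it.

Here only saline covers the bone, and the glue sits behind the field. I will keep the protocol, attach the bar with cyanoacrylate, keep the skull wet, confirm that vessels are visible on both sides, and compute the correlations as usual.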